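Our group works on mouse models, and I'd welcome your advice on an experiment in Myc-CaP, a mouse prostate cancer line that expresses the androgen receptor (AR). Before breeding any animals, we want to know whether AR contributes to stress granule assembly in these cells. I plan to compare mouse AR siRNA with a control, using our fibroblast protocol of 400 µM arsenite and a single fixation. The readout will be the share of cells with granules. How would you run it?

I would replace the fibroblast protocol with a time course under an AR antagonist plus mild arsenite. In human LNCaP cells, enzalutamide and mild arsenite together induce granules, although neither does alone. AR siRNA slows that assembly, but the difference fades by 75 minutes and disappears above about 100 µM arsenite. Your protocol would miss such an effect. Neither the sensitization nor the delay is established in your mouse line, so check each in turn.

1. Set up control and knockdown cells with enough parallel wells for three fixation times, and verify the knockdown.
2. Pretreat both groups with enzalutamide for 24 hours. Take 10 µM as your starting concentration.
3. Add 20 µM arsenite, which works in LNCaP but is not a demonstrated optimum.
4. Include vehicle, enzalutamide-only and arsenite-only wells. Also give each group high-dose arsenite as a positive control for its ability to form granules.
5. Fix 30, 60 and 75 minutes after arsenite addition. Stain for G3BP1 together with YB-1 or YTHDF3, using antibodies that recognize the mouse proteins.
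6. Examine the control cells first. Among the mild conditions, only the combination should produce granules. If arsenite alone produces them, begin by trying a lower dose. If none does, titrate arsenite with and without enzalutamide before concluding that the line is not sensitized.
7. Once those controls behave, compare the groups at each time. The LNCaP pattern is a lag at 30 and 60 minutes that then closes.
8. Repeat any lag with an independent siRNA, and check that the major granule proteins remain at the same levels. The human result rests on one siRNA, so an off-target effect remains possible.

Base your decision about the animals on that time course. If both siRNAs give an early gap that closes, with granule proteins unchanged, conclude that AR knockdown delays assembly in your cells, and do not describe AR as required.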